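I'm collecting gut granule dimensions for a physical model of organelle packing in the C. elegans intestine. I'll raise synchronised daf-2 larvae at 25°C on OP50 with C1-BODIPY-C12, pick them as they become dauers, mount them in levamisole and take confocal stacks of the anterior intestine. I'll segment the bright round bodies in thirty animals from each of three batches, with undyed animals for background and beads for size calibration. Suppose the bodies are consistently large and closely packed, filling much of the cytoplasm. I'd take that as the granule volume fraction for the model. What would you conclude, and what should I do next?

I would conclude that much of the cytoplasm is occupied by bodies that accumulate a fatty acid analogue, but I wouldn't yet call them gut granules. Gut granules are lysosome-related organelles, and C1-BODIPY-C12 labels both them and the separate population of lipid droplets. Your conditions strongly favour the droplets, because daf-2 larvae entering dauer at 25°C store a great deal of fat. Large, round bodies crowding the intestine are just what that store should look like, so I think your figure would probably be mostly droplet volume, although I can't tell the proportion from this description.

Optical blur could enlarge the bodies and merge neighbours, but your beads should show the scale of that error. Autofluorescence is unlikely to explain the signal if the undyed animals are dim at the same settings, and levamisole is unlikely to create a cytoplasm full of spheres. None of your controls establishes which organelle holds the dye, however. Agreement across ninety animals would be equally good if you were measuring droplets every time.

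The distinction matters physically, since an oil droplet bounded by a monolayer deforms and fuses differently from a membrane-bound granule. You risk giving the model both the wrong volume fraction and the wrong kind of particle. Blue autofluorescence offers a quick hint of which bodies are granules, but it varies too much to define their edges reliably.

Before collecting the full set, cross the gut granule marker GLO-1::GFP into daf-2 and image one batch of dauers raised the same way, substituting red BODIPY 558/568 C12 so that the signals can be separated. Take granule dimensions and volume fraction from the GFP-outlined bodies, whether or not they contain dye. If the large, packed bodies lack that outline, treat them as probable lipid droplets and enter them in the model as a second population crowding the granules.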